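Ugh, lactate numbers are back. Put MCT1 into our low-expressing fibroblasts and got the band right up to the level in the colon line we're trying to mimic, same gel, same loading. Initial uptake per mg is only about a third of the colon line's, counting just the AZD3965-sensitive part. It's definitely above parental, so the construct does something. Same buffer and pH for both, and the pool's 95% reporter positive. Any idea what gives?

Most likely much of your extra MCT1 isn't reaching the surface. It needs basigin (CD147) to get there, and a whole-cell blot counts protein stuck inside too. These are the possibilities, in order:

- Basigin is limiting, especially if the fibroblasts' MCT4 is competing for it. Co-expressing basigin should raise uptake without needing more MCT1 construct.
- A tag, if you used one, is hindering trafficking or transport. Switch to untagged MCT1.
- The colon cells sustain uptake better, through faster lactate metabolism or proton handling. Compare at 10, 20, 30 and 60 seconds, cooling both if needed, and use only the linear part.
- Some of the colon line's uptake is through MCT2, which AZD3965 also inhibits. Blot for it and, if present, use MCT1 knockdown to set your real target.

I'd start with surface biotinylation of parental, transduced and colon cells, blotting total and surface fractions for MCT1 and basigin, with a cytosolic protein to check for leakage. Surface MCT1 at about a third of the colon level would explain your result, while equal amounts point to the tag or the last two causes. For a quicker look, stain for MCT1 and check for an ER pattern.

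If added basigin doesn't close the gap, pick clones by uptake, since that's what you need to match.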